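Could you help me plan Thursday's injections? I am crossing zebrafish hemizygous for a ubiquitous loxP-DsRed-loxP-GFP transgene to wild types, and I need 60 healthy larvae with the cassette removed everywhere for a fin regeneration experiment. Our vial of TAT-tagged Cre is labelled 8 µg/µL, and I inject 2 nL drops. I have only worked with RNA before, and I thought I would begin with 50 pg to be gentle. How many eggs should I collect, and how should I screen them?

First, raise the dose twentyfold, to 1 ng of protein per embryo. Your 50 pg would give healthy fish with no visible recombination. The likely reason is that RNA keeps making protein, whereas a protein injection is all the embryo will get. Even 0.5 ng yields mostly mosaics, so when in doubt, go towards 2 ng. At 10 ng conversion is essentially complete, but you would lose about half the embryos.

Next, work out the mix. Divide ng by nL to get µg/µL, which for you is 1 ÷ 2 = 0.5 µg/µL. Confirm the mass concentration on the lot sheet, then add 1 µL of stock to 15 µL of ultrapure water on ice on Thursday morning.

Collect about 240 eggs for injection. The carriers needed equal the larvae wanted divided by the product of the healthy and fully converted fractions. That product is about 0.65, so you need a little over 90 carriers, and 120 gives a margin. Double that because only half your eggs carry the transgene.

Check the drop size and inject into the cell at the one-cell stage. The tag will not rescue protein left in the space under the chorion. Set aside extra siblings as uninjected and water-injected controls.

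Screen at four days in both channels. Keep larvae that are evenly green with no red, since green alone also admits mosaics. If most are healthy but mosaic, double the dose next time. Lower it if deaths and malformations clearly exceed those in controls.

These amounts come from one lot and one reporter, true doses may be up to twice the nominal ones, and nobody has pinned down where toxicity starts between 1 and 10 ng. With spare eggs, try 0.5, 1, 2 and 5 ng and adopt whichever gives the most usable larvae per carrier.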